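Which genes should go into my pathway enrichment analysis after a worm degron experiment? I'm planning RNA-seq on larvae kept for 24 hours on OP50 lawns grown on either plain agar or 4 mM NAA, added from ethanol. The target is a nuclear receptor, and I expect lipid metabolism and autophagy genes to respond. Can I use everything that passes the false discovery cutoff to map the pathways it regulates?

With those plates, your list could mix receptor targets with responses to ethanol and reduced food, and no cutoff will separate them. Around 4 mM, OP50 makes a poorer lawn on ethanol-dissolved NAA or IAA than on K-NAA, the potassium salt, dissolved in water. Hunger can affect the very pathways you expect.

Fix this before sequencing. Make 1 mM K-NAA plates by mixing 4 mL of a 250 mM water stock into each liter of roughly 50°C agar. Raise the dose only if the receptor isn't adequately depleted.

Then pilot K-NAA beside IAA, perhaps by qPCR on a few candidate targets. The two can yield different phenotypes and neither is best across the board, which matters most if the response looks feeble. Include untagged worms, plain controls for K-NAA and equal-ethanol controls for IAA. IAA is fine if it reveals more and feeding is equal.

Otherwise, sequence tagged and untagged animals with and without 1 mM K-NAA. Run enrichment on the genes whose treatment response differs between the strains, using all tested genes as the background.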